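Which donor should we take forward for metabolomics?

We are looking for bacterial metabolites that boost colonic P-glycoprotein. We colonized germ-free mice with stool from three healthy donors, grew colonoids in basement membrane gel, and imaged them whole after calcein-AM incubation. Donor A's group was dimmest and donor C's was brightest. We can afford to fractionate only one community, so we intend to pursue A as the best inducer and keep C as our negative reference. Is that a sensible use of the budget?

Best answer: Hold the money until you have ranked the donors by transport. C could turn out to be your best inducer.

Your signal depends on esterases converting the dye as well as on P-glycoprotein (P-gp) removing it. Colonization can increase both, with carboxylesterases sometimes rising far more than the pump. A community that induces both could look bright, while one that induces neither looks dim. Moreover, an apical-in colonoid delivers substrate to its own cavity, which you included in the image.

Simply adding a blocker may leave the ranking wrong. If h, p and d are rate constants for cleavage, pumping and passive loss, a simple model gives a blocked-to-unblocked signal of 1 + p/(h + d). A large h shrinks that response just as a small p does.

Start by measuring esterase and P-gp expression in the current cultures, because effects acquired in the mouse can wane. Add initial dye cleavage rates in protein-normalized lysates, as a warning sign only, without dividing your intensities by them. Little is established about donor differences here, so check before blaming esterases.

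The deciding experiment needs monolayers on permeable supports, kept separate by mouse and including germ-free controls. Stain for P-gp and an apical marker such as ezrin, and confirm that every group forms a sound barrier. Add rhodamine 123, which is already fluorescent, to either side and sample the opposite side over time, with and without tariquidar.

Divide each linear transport rate by the membrane area and initial loading concentration to get permeability. Then divide the basolateral-to-apical value by the apical-to-basolateral value. Tariquidar should move this ratio toward one. Choose the community with the greatest inhibitor-sensitive efflux across mice, after looking into any mismatch with apical P-gp abundance.

Until then, record A and C as differing in brightness, with hydrolysis and efflux unresolved.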